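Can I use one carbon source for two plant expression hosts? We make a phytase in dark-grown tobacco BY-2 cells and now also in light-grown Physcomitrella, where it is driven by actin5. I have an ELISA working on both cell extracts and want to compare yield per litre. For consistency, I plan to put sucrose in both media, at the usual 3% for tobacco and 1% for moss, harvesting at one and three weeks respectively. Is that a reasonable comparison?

Keep the sucrose for BY-2, which cannot photosynthesise, but leave it out of the moss medium. In illuminated moss using actin5, 1% sucrose can erase nearly all the product by week three despite normal levels in week one. You could reject the host because of its medium. Glucose is no remedy, as it also cuts product sharply without an offsetting gain in growth.

Start the moss at about 100 mg dry weight per litre in Knop medium plus microelements and 1 g/L MES (pH 5.5). To improve output, test an early addition of 10 µM 1-naphthaleneacetic acid against untreated cultures, with three or more replicates each. Sugar mimics this auxin in inducing caulonema, but has the reverse effect on product.

Track nitrate, biomass and tissue phytase for all three weeks. Compare the hosts at their own peaks, using phytase per gram of fresh weight × grams per litre.

Evidence for the sugar penalty is limited to one moss line and protein. A sucrose group followed to harvest would show whether it applies to your phytase.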